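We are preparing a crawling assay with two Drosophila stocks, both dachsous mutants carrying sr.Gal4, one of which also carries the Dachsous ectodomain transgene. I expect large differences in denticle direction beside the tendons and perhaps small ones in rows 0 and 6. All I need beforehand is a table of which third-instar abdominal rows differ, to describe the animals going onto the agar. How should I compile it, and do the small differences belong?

Include the small differences wherever they are reliable. Rows 0 and 6 need special care when someone uses them to infer how far a signal reaches, because weak shifts there also appear without the binding partner. Your table only describes two stocks. A denticle that points differently is part of the crawling animal whatever made it turn, so you have no need for a Fat-lacking control.

Rear the stocks under the same conditions and sample the same segments at the stage you will test. Use cell outlines to identify the irregular rows, and have the images scored blind. For each row in each larva, subtract backward-pointing denticles from forward-pointing ones and divide by the full count, including those pointing sideways.

Compare the stocks directly, row by row, treating larvae as the replicates and allowing for the number of rows tested. Tabulate both means, their difference and its confidence interval. Title the table as differences in denticle orientation between stocks, list every reliably altered row, and proceed to the crawling assay.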